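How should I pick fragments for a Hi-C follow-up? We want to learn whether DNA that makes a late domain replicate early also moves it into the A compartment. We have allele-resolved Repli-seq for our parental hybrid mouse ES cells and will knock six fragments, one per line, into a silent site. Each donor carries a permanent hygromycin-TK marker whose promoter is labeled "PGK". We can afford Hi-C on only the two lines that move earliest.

Sequence that promoter first. Mouse PGK can advance a late domain by itself, so your shortlist could reward inactive fragments or obscure active ones. Use human PGK, which rarely shifts timing provided its transcript is short and terminated, and avoid aiming it into a long gene. Direct comparisons cover just one locus, so confirm that a marker-only line stays within replicate variation at yours. Then rank fragments by edited-minus-homolog log2(early/late), less the same parental difference. If a fragment raises nascent transcription, excise the marker and remeasure before paying for Hi-C.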